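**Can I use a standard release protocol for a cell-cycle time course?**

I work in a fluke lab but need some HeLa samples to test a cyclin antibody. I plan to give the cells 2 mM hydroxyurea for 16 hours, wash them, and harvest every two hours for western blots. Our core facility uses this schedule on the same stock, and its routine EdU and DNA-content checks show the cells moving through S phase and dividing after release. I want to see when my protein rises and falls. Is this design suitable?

**Best answer**

Yes, use the standard block and release, and read your samples as a cell-cycle time course.

The situation that calls for more care is one where recovery is merely assumed. Juvenile *Fasciola hepatica*, for example, start growing again within three days of leaving a seven-day treatment with 25 mM hydroxyurea, but their EdU-labelled nuclei remain scarce. Their size says nothing reliable about whether proliferation is back, and demanding that genes rebound in those worms risks throwing away good candidates.

You have a brief exposure in a cell line, and your facility already has direct evidence that this stock resumes DNA synthesis and divides on this schedule. That is the evidence a washout experiment needs, so you can follow the normal procedure.

1. Seed one dish for each time point, sparsely enough that the cells will still be subconfluent at the last harvest. Include an untreated dish as an asynchronous reference.
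2. Add 2 mM hydroxyurea for 16 hours.
3. Harvest one dish at the end of the block as time zero.
4. Rinse the remaining dishes thoroughly with warm medium, add fresh complete medium, and start the clock.
5. Harvest every two hours for long enough to pass through mitosis, using the facility's profiles to choose the last point. Collect floating cells as well, because mitotic cells detach easily.
6. Fix a portion of each harvest for DNA-content analysis, as is usual for assigning a phase to each lane, and lyse the rest.
7. Load equal amounts of protein and normalise the cyclin signal to a total-protein stain.

Expect the peaks to broaden at later times as the cells gradually lose synchrony. There is no reason to add a dose titration or a week of recovery measurements. Go ahead with the facility's schedule and interpret the changes in your band against cell-cycle phase.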